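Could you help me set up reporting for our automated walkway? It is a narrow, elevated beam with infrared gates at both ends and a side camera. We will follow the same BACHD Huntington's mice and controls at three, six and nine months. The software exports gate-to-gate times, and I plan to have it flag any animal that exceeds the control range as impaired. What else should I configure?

Flag unusually short times too, and attach a video slip count to every crossing. Your gates cannot see footing, so a hurried, stumbling mouse would pass. BACHD mice aged 2–12 months can cross faster while slipping more, just as young N171-82Q mice can descend poles quickly despite rotarod deficits. Compare genotypes two-sided, and read extra slips as poorer control whatever the time.

Direction depends on model, age and task, and is inconsistent between labs. Pilot your walkway with repeat sessions, since these expectations come from previously untested animals.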